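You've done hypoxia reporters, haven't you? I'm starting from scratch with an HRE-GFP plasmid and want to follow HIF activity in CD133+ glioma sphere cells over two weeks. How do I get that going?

I haven't done bench work myself, but I'd make a stable lentiviral reporter line, because a transient plasmid will dilute out well before two weeks.

- Check the construct first. Ideally it has destabilized GFP, so the signal can fall again, and a constitutive marker such as mCherry. Subclone it if the backbone isn't lentiviral, or use piggyBac if virus isn't an option.
- Test it in 293T cells with 100 µM deferoxamine overnight.
- Transduce dissociated, low-passage spheres at an MOI around 0.3, sort for the constitutive marker and expand the pool. Allow about a month.
- Validate with 24 hours at 1% oxygen against normoxia, a minimal-promoter control and qPCR for CA9 and VEGFA.
- Sort CD133+ cells into serum-free medium with EGF and FGF2 at 20 ng/mL each. Image daily and harvest parallel wells every two or three days for flow. Use Accutase and restain CD133 each time, since the population drifts.

GFP needs oxygen to mature, so severe hypoxia can look falsely dim. If that happens, give harvested samples a fixed hour or two in air before reading. Also record sphere diameter and passage at about 150 µm, because larger spheres develop hypoxic cores and growth alone can raise your signal.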